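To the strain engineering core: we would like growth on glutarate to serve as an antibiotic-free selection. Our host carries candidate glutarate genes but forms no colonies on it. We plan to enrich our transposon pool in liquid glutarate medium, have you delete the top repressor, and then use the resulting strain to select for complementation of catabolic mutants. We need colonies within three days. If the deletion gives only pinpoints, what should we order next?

Your plan uses a relative measure to meet an absolute deadline. Where almost nothing in a population reproduces, the least bad member can take over while still performing very poorly. A search through single changes also leaves every pairing untested.

Your best insertion need only beat nongrowing cells, whereas your host must make a colony in three days. Pinpoints could lead you to abandon a workable selection when the pathway is perhaps only partly released from repression.

We suggest changing the first order. However large the top score, a second repressor with slight enrichment may also have to go, even if removing it alone achieves nothing. This rests on a single precedent, so we would pursue only a well-supported candidate. Send us pools grown on glutarate, adipate, pimelate and glucose. From regulators with glutarate fitness above 1 and a t-score above 4, we will pick one that stands out on a related diacid but not glucose, ideally beside an operon that could supply complementary steps. We will make both in-frame singles and the double together. Compare all three with the parent in liquid and on plates, and use the double only if it does better.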